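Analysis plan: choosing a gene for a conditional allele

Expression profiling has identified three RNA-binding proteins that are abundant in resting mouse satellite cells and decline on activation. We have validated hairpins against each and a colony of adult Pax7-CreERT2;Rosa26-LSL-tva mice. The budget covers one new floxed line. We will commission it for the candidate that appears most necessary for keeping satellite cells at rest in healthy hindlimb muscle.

Candidates will be compared by knockdown in uninjured animals. Although RCAS prefers dividing cells, repeated intravenous doses can label enough satellite cells to score. Injuring muscle to improve uptake would activate the controls and undermine the ranking.

Starting three days after tamoxifen, mice will receive concentrated RCASBP(A), carrying CMV-mCherry and a targeting or scrambled U6-shRNA, by tail vein on three consecutive days. A subset will be checked at 72 hours for absence of fiber labeling. Remaining muscles will be collected three weeks after the last dose, fixed immediately, and imaged for mCherry and laminin with Pax7 or MyoD.

The endpoints per mouse are the MyoD+ fraction of labeled single cells and the ratio of labeled fibers to labeled single cells across whole sections. We will favor the candidate that raises both most, provided labeled control cells exceed 95% Pax7+ and stay below 5% MyoD+. This ranking applies only to labeled cells.

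Because results differ between laboratories, a pilot will first measure labeling efficiency, background in TVA-negative mice, and EdU uptake during dosing.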